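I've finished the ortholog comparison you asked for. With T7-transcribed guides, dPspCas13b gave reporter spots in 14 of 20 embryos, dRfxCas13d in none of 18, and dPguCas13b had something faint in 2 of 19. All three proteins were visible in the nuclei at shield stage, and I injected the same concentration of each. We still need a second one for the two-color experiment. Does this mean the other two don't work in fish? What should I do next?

No, it only shows that they didn't work with these guides under these conditions. Both can need chemically modified guides to label RNA in fish. My best bet is that the unmodified T7 guides aren't lasting until shield stage, and orthologs may differ in how well they load and protect them. Nuclear fluorescence tells you that the protein is present, but not that it carries a guide. Active RfxCas13d is widely used for knockdown in zebrafish, so I wouldn't drop it yet.

First check the designs. Each ortholog needs its own direct repeat, placed 5′ of the spacer for RfxCas13d and 3′ for the two Cas13b proteins. Run the guides on a denaturing gel, and check whether T7 added extra 5′ Gs, which could interfere with the Rfx repeat. Also make sure the protein doses matched in molar terms.

Then order synthetic guides with 2′-O-methyl and phosphorothioate protection on the terminal three nucleotides of the free spacer end, which is 3′ for Rfx and 5′ for Pgu and Psp. Leave the repeat unmodified, since the protein must recognize it and it needs no protection through gastrulation. Try two or three spacers per ortholog against the reporter repeats, since site preferences differ. If you're using purified protein, preassemble it with a 1.5- to 2-fold molar excess of guide for about 15 minutes and spin before loading. Test your current dose and threefold either side, because excess dPspCas13b can hide faint spots, whereas dRfxCas13d may do better with more.

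Use about 20 embryos per condition, with dPspCas13b as the positive control and a nontargeting guide for each protein. Score them blind, including the Pgu samples, since 2 of 19 faint positives could be background. Image around dome stage as well as shield, provided the reporter is on. Early spots that disappear would suggest guide decay, while no spots at either stage would point toward loading or binding.

I'd prioritize dRfxCas13d because its guides are unlikely to cross-load with dPspCas13b, though you should confirm that with a guide swap. Test your real target early, especially with Pgu, since labeling a reporter doesn't guarantee labeling an endogenous transcript. If neither candidate works after this round, pair dPspCas13b with MS2 or PP7, provided you can tag the second transcript.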